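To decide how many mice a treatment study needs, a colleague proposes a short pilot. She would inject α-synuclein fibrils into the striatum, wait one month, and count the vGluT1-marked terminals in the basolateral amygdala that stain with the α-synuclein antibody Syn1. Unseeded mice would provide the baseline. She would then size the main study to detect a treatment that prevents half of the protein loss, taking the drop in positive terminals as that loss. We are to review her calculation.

A positive fraction arises by cutting a continuous range of brightness in two, so its drop need not match the protein lost. In mouse basolateral amygdala a month after striatal seeding, Syn1 labels about a quarter of vGluT1 terminals and the antibody Syn9027 about three quarters, while both dim by roughly a third. Neither count has been shown to be the faithful one. Treating Syn1's large drop as protein loss could leave her study too small.

Her pilot should use both antibodies on adjacent sections in one run, with negative controls and terminals selected by vGluT1 alone. For each antibody, she should obtain every mouse's mean background-subtracted intensity and positive fraction, keeping the cutoff fixed across groups. She should then divide terminal intensities by that antibody's unseeded mean and rescore both at several identical cutoffs above background.

For each antibody, her target effect is (unseeded mean intensity − seeded mean intensity) / 2, described as preserved staining. She should calculate sample sizes from those targets and the variation between mice, adopt the larger, and report both measures for both antibodies.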